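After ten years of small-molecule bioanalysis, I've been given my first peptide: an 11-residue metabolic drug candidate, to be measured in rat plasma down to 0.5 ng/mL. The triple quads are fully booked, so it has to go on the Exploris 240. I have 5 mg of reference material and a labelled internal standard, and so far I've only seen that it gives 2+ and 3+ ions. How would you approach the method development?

I would use PRM with mixed-mode SPE. Your 0.5 ng/mL target is realistic, and adsorption and recovery are likelier to limit you than the Exploris.

Sort out handling first. Correct stocks for net peptide content, use low-binding plastic, keep 20 to 30% acetonitrile in working solutions, and make low standards by diluting in plasma. Check stability in EDTA plasma on ice, adding protease inhibitors or acid if needed.

Next, ramp NCE from about 4 to 42 in steps of 2 for both charge states, since the stronger precursor may not give the better assay. If the peptide has fewer than three Arg, Lys and His in total, the 3+ ion has a spare proton that promotes cleavage, and it may do best in the mid-teens, well below the 2+. Choose by signal to noise in extracted plasma, summing two or three clean fragments, preferably above the precursor m/z. Start at 30,000 resolution, 1 to 1.5 m/z isolation and 10 ppm extraction, keeping at least ten points per peak. If the peptide fragments poorly, try targeted SIM at 60,000 to 120,000.

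Use a 2.1 × 50 mm peptide C18 column at 50 °C and 0.3 mL/min, running 5 to 50% acetonitrile with 0.1% formic acid over five minutes.

Add internal standard to 100 µL of plasma, dilute with 4% phosphoric acid, and compare cation and anion exchange microelution plates. Dilute the eluate rather than drying it. Protein precipitation may suffice if it is hydrophobic or lipidated. Check carryover and unlabelled impurity in the internal standard early, as either can set your LLOQ.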